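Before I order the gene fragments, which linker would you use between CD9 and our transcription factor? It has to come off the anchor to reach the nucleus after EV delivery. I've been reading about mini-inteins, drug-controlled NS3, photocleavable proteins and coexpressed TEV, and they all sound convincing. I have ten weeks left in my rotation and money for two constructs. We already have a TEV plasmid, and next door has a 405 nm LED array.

I'd use the mini-intein, specifically an engineered, splicing-deficient Mtu RecA variant that cleaves at its C terminus. It needs no trigger or second component, and works for EV protein delivery with CD63. Synechocystis DnaB with the C1A and S155D substitutions is a good alternative. Copy your chosen variant and its junctions exactly, since neighboring residues affect cleavage. Put CD9 first, then the intein, then your factor, with a small tag on the factor.

Spend the second construct on the same fusion with the photocleavable protein PhoCl. The intein's weakness is cleavage before packaging, whereas PhoCl lets you load first and illuminate purified EVs on next door's 405 nm array. Release is usually incomplete, so try exposures from about 1 to 20 minutes, keeping samples cool, and choose by blot. Give both constructs the same cloning junctions so that parts can be swapped.

TEV is tempting because you own it, but coexpression can cut the cargo off before loading, and getting protease into the same vesicles is another project. NS3 (TimeSTAMP) offers less control than it seems to, because EVs made with asunaprevir can stay almost entirely uncleaved despite washing and warming. If you ever use it, omit the drug, as cleavage appears slow enough to allow loading anyway, though you'll probably get less free cargo than with DnaB.

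Whichever linker you use, endosomal escape is likely to be the larger obstacle. Borrow a VSV-G plasmid and make EVs with and without it from the first experiment, starting at about 10% of total DNA. While the fragments are being made, confirm that directly transfecting your factor turns on the reporter.

Aim to finish cloning by week three, blot lysates and EVs by week five, and then continue with whichever gives more free factor in EVs and better induction. DnaB tends to cleave no further once EVs are isolated, so with either intein, compare 0 and 24 hours at 37 °C before counting on incubation to free more. A cleavage-dead intein control costs only a primer pair, and unilluminated EVs do that job for PhoCl. Also run a prep from cells expressing unanchored factor, since plasmid carryover or passive loading can look like successful release.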